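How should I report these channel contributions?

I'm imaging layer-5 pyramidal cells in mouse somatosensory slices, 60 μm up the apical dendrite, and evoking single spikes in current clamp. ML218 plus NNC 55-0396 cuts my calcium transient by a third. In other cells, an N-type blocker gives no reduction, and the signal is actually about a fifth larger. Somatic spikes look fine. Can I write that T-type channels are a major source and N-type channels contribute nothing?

The increase under N-type block is the giveaway, because removing a source cannot add calcium unless something else changes. In these dendrites, N-type channels activate BK potassium channels. Block them and the spike lasts longer, letting extra calcium through other subtypes.

Your T-type claim is also at risk. That drug pair can lower the dendritic spike, which should recruit fewer channels of other types, however normal the soma looks.

Not every lab finds the same effects, so test them at your 60 μm site:

1. Load JPW1114 for 30 minutes, repatch without dye, and image at 20 kHz with your usual drug delivery. Correct bleaching and average about four trials, using 8–10 cells per treatment.
2. Compare heights, then subtract peak-aligned traces. Widening above baseline noise in the first 0.5 ms suggests tight BK coupling.
3. Apply 1 μM iberiotoxin, add the N-type blocker, and calculate 1 − (calcium with both)/(calcium with iberiotoxin). A reduction now supports coupling and estimates the N-type share of that broadened spike's calcium.
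4. If the T-type pair shrinks the spike, report both reductions, call the share unresolved, and try a chemically unrelated blocker.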